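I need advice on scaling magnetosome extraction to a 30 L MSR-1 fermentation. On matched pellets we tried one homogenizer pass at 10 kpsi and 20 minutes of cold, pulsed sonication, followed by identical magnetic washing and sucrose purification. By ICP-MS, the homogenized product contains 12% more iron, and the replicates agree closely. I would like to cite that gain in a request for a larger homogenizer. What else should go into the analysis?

Add a lysis measurement before claiming the gain. Just a few percent of cells left whole could produce it, because they copurify with magnetosomes and retain iron that would otherwise wash away. Tight replicates cannot exclude a consistent bias.

1. For every run, count cells by flow cytometry with a permeant DNA stain. The count after disruption divided by the count before is u.

2. Work out the fractional overestimate, ku/[f(1 − u)]. Use 0.25–0.45 for f, the part of cellular iron that is magnetite, and 0–1 for k, whole-cell recovery relative to magnetosome recovery. At equal recovery, 95% lysis adds roughly 12–21%, whereas 99% adds only 2–4%. Treat these as plausible ranges, since they have not been validated as corrections.

3. Scan both products widely by low-magnification electron microscopy. If you find bacteria, disrupt again, repurify, and repeat the ICP-MS.

If your 12% lies within the calculated bias, leave it out unless it persists in cell-free material. You can still justify a homogenizer on throughput and chain preservation.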